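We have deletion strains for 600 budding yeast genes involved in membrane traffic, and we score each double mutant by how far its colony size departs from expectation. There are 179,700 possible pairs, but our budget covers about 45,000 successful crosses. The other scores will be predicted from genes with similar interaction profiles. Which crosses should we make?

Comparing two genes requires partners measured against both. With N genes and randomly scattered coverage f, each partner qualifies with probability f², giving Nf², here about 38.

Now cross m random genes against everything. The unmeasured fraction is 1 − f ≈ (1 − m/N)², so m ≈ N(1 − √(1 − f)), here 80 shared partners.

This probably explains why such a panel can predict better when at least half the pairs go unmeasured. Results vary between labs, so draw 78 panel genes and check predictions against random outside pairs, measured with the leftover budget and withheld from all fitting.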